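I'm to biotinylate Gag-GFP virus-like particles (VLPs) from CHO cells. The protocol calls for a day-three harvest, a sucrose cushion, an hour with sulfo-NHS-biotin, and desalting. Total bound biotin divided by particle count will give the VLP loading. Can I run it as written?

I'd be measuring everything bound and attributing it to one recipient. Any other recipient would pad that figure. It's like calculating hydration from drink minus urine, where water lost in stool gets booked as retained. My unlisted recipients are extracellular vesicles in the pellet, so I might certify VLPs that carry hardly any biotin.

Coming from one cell needn't mean reacting alike. In HEK293 material, amine-directed click labelling can go almost wholly to vesicles, leaving some 95% of VLPs apparently blank. My cells and reagent differ, so I need my own check.

I'll get the vesicle fraction from fluorescent and scattering counts, then biotinylate matched mock-culture vesicles at that vesicle concentration to see whether they explain the total. I'll also add red streptavidin and image what proportion of green particles bind it.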